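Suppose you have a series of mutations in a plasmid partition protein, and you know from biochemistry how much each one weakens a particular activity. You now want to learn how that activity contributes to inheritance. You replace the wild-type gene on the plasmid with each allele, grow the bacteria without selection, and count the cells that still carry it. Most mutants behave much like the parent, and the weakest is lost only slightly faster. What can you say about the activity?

You can say that the natural arrangement tolerates these mutations. You cannot yet say that partition is unimpaired, because expressing the genes beside their centromere, in cis, can hide substantial defects. A constitutive promoter is unlikely to expose them. You need to deliver the proteins from another plasmid as well, in trans, where a severalfold effect may grow to hundreds of times the wild-type rate.

Begin with two constructs. The test plasmid keeps the centromere and loses both partition genes and any killing system. A compatible low-copy supply vector carries the whole operon with your chosen allele.

Next, establish your window with wild type and empty vector. Tune expression until wild type stabilizes the test plasmid fully. Resist aiming simply for native protein levels, which can narrow that window.

Now grow the cells, selecting only for the supply vector, and follow the fraction F that retains the test plasmid. Over n generations, loss per generation is L = 1 − (Fₙ/F₀)^(1/n). Catch unstable alleles early, since at 5% loss, F halves in roughly fourteen generations. Divide each mutant's L by that of wild type, and show the partition-free rate as the ceiling. Plot loss against the deficit, meaning wild-type activity over mutant activity, and put the native-locus results beside it.

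Before assigning a cause, verify that protein amounts and copy numbers are comparable, and that each protein still binds DNA, its partner and itself. You can also label the plasmids fluorescently. Fewer, brighter spots without a change in copy number point to clustering.

Why does layout matter? We aren't sure. Protein made nearby may load more efficiently, but protein amounts also differ between layouts. The evidence is limited to a few mini-F alleles, so compare both layouts in your own system. Remember, too, that trans rates give a sensitized ranking and do not estimate natural loss, and that neither layout defines a minimum activity in cells. Finally, the trans test bypasses autoregulation defects and adds little for mutants already very unstable in cis.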